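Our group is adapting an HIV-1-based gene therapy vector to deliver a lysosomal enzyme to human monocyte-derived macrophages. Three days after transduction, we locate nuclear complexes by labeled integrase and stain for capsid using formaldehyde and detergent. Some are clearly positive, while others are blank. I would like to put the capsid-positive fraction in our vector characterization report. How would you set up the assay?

First find out whether the blank complexes are merely covered by CPSF6. Macrophages can display some nuclear capsid while more remains masked, so your current fraction may be an underestimate.

Split one donor's cells four ways: routine staining, PF74 before fixation, methanol after fixation, and both. Apply PF74 to living macrophages at 15 µM for 1 hour to displace CPSF6, giving the other arms DMSO. Use methanol ice-cold for 10 minutes following formaldehyde. You cannot borrow the answer from other cells, because HeLa-derived lines respond to either treatment, whereas SupT1 and primary CD4+ T cells need them together.

Score capsid within three-dimensional integrase masks. Make sure the label withstands extraction and that PF74 strips nuclear spots of CPSF6 while cytoplasmic capsid brightness stays constant. Choose the condition giving the fullest detection, then trim the pulse as far as that detection allows.

Protect your denominator by counting complexes per nucleus against DMSO, as PF74-induced disappearance is contested in cell lines. The compound can also remove complexes from speckles, open capsids and expose DNA, so report those characteristics from macrophages that never received it.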